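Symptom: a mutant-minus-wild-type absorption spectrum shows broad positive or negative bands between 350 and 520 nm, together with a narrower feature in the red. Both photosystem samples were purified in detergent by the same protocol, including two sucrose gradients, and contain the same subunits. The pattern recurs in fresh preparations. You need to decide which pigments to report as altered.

The broad bands lie where carotenoids absorb, and loosely associated carotenoid can remain in unequal amounts after two gradients. Recurrence does not justify assigning them, because carryover may be consistent within a strain. Pigment HPLC cannot distinguish loose from integral molecules either.

Action: Keep the current spectra. Add an equal volume of sucrose-free buffer to each sample and rerun both simultaneously on 10–30% sucrose gradients. Avoid stronger detergent, which can extract integral pigment. Recover the same oligomer and remeasure under the original conditions. Normalize all four baseline-corrected spectra as N × A(λ)/Q, with N the chlorophyll count per monomer and Q the 550–750 nm area. Superimpose the old and new differences.

- If the broad bands vanish and the red feature is stable, attribute them to loose pigment.
- If they weaken, repeat the gradient and look for a plateau. The number of runs needed is not well established.
- If they persist unchanged above wild-type variability, treat them as candidate mutation effects and confirm with structural data or pigment analysis of the repurified samples.
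- If the red feature also changes, check for damage or free chlorophyll.

When weakly bound pigments are your subject, present both stages, because the cleanup may remove a real effect.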